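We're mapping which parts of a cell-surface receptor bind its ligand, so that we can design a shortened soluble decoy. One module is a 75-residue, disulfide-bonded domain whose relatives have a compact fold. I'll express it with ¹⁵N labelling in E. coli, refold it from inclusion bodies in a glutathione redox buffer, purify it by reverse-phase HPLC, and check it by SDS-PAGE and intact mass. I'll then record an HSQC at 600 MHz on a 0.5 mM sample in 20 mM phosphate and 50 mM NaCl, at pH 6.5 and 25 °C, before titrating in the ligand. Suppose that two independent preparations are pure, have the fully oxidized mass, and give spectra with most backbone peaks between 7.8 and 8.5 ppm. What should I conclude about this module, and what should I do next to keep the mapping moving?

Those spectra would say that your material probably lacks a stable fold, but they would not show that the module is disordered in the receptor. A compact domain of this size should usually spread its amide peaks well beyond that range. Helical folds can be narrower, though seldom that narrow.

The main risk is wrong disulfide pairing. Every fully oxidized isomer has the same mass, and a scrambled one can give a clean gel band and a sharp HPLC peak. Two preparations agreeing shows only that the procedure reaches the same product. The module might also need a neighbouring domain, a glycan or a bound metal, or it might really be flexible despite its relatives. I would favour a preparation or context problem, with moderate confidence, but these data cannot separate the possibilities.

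Before blaming the fold, though, I should ask whether the visible peaks represent the whole sample. If a folded domain clumps at 0.5 mM, slow tumbling erases its dispersed core peaks, while flexible segments and any unfolded minority stay visible near 8 ppm. Denaturing purity checks would miss noncovalent clumps. That is only a possibility, but it makes my first reading premature and is cheap to test.

Keep the preparations and leave the fold undecided. Count the backbone peaks against 74 minus the prolines, then record a much longer HSQC at about 20 μM, trying a mild detergent such as CHAPS if dilution alone changes nothing. Check particle size by size exclusion in the original buffer. If dispersed peaks emerge, the module is probably folded and prone to aggregation. If a nearly complete, sharp set stays clustered, pursue the disulfide pairing. Meanwhile, test binding by adding unlabelled module to labelled ligand without detergent, watching for lost intensity as well as shifts.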